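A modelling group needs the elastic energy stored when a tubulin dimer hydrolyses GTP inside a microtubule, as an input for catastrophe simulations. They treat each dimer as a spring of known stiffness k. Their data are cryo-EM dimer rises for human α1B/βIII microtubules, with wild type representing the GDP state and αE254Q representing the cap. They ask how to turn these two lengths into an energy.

Each measured rise averages many dimers, so it contains both the nucleotide's effect and any distortion the mutation repeats throughout the lattice. Write the apparent expansion as d + b, where d is the true expansion and b is that distortion. More images reduce noise but leave b intact.

Since E = kd²/2, the calculated energy is wrong by the factor ((d + b)/d)². Expect roughly 0.8 Å from pure αE254Q and 1.7 Å from the best mimic. Halving the length change makes the energy about four times too small.

We cannot measure b directly without a native cap structure, but the mutant's curvature and excessive growth and nucleation warn of it. Mixing mutants probably reduces b by breaking up the repetition.

Therefore, copolymerize about 20% αE254Q with 80% αE254N and tune the fraction to wild-type plus-end speed. Require nucleation, persistence length and protofilament number to agree without further adjustment. Obtain the rise from unsymmetrized, undecorated, 13-protofilament reconstructions, subtract the GDP rise, and use that as d, labelling the energy as mimic-based.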